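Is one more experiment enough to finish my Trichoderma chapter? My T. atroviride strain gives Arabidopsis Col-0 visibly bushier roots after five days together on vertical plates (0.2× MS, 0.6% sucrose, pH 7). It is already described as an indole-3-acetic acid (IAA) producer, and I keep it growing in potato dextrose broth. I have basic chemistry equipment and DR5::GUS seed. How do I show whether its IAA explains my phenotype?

The usual move is to add tryptophan to a broth culture and show that the filtrate turns Salkowski reagent pink, but that cannot tell you what happens on your plates. Other indoles react too. More importantly, a real producer can give no detectable IAA or auxin activity in dilute MS, even with abundant tryptophan, while still stimulating lateral roots on it.

1. Set up your exact plate medium as a liquid, with broth cultures in parallel. This is the essential comparison. Grow for 48 hours, then share each mycelium between fresh flasks with and without 10 mM tryptophan for a further 48. Carry along uninoculated medium and an IAA-spiked recovery control.

2. Adjust 30 mL of filtrate to pH 3. Extract using 15 mL of ethyl acetate, protected from light, then evaporate and take up the residue in 50 µL.

3. Load 5 µL on a silica TLC plate next to indole standards. Develop in hexane/ethyl acetate/isopropanol/acetic acid (40:20:5:1), spray with van Urk/Salkowski (1:3), and bake at 90°C for seven minutes.

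4. Count a spot as probable IAA only when position and colour both agree with the standard and tryptophan makes it stronger. Trichoderma can make other compounds that run at the same height.

5. Give your reporter seedlings each extract for 24 hours, then stain and examine leaves and roots against solvent and IAA controls. Even a plausible spot may lack activity. Don't substitute co-cultured seedlings, since the fungus can suppress DR5 in primary root tips while promoting branching.

A positive from broth alone means your assays work and the strain can make auxin, but production on your plates is unsupported. Write "below detection", because roots might induce synthesis and mass spectrometry might reveal traces. You also won't know which difference between the media matters. Follow up with divided plates for volatiles, including a carbon dioxide control, and try soil before claiming a benefit, as strains that help on agar can stunt potted plants.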